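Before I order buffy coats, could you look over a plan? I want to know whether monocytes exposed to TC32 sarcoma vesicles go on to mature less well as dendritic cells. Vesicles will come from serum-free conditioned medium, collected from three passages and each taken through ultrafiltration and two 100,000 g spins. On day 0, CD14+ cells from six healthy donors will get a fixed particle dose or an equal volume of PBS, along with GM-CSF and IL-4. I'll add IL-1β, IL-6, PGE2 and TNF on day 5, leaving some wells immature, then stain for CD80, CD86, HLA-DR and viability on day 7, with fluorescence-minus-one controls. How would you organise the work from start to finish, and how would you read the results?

Your cell supply should be comfortable, since a buffy coat gives roughly 30 to 80 million monocytes. Three preparations plus PBS, immature and matured, in duplicate at 250,000 cells per well, need only four million per donor, plus staining controls. Vesicles are tighter. At an illustrative 10,000 particles per cell, each preparation must supply about 60 billion, which could take hundreds of millilitres of medium after spin losses. Banking them first settles that.

One preparation could be unusual, but to mislead you the same quirk would have to recur in all three. Keeping them separate and testing each on every donor makes that unlikely and exposes any outlier.

The cocktail could also be strong enough to hide a subtle defect. However, vesicles have five days to act beforehand, and uptake takes only hours. Percent positivity may saturate, especially for HLA-DR, but fluorescence intensity should still resolve a meaningful reduction.

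The plan is sound, so I would start by making the three preparations, recording producer viability, particle counts, vesicle markers and endotoxin, and freezing single-use aliquots. Then order the buffy coats, check CD14 purity and set up all conditions for each donor together. Refresh GM-CSF and IL-4 equally around day 3, add the cocktail on day 5, and harvest all wells identically on day 7, including adherent cells. Use the fluorescence-minus-one controls for gating and record median intensities on live single cells.

First confirm that the cocktail raises the markers in PBS wells, then compare treatments within each donor, treating donors as your six replicates. Lower mature levels and a smaller rise from immature levels, across preparations and with preserved viability, indicate impaired phenotypic maturation. Lower levels in both states with a preserved rise suggest altered differentiation. A smaller rise caused only by a higher baseline indicates prior activation, while matching profiles mean no detectable effect at that dose.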